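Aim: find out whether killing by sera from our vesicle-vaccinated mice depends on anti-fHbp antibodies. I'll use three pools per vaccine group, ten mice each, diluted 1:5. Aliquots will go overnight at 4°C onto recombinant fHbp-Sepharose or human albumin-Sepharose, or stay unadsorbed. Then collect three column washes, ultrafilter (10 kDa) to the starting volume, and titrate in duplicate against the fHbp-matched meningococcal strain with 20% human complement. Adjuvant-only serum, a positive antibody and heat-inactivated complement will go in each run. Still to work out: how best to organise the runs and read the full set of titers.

Let's ask what adsorption relies on: stable antibodies, an antigen that folds properly on beads, and complement supplied afterwards. Our materials fit. Mouse IgG tolerates a cold night and is retained at 10 kDa, fHbp is a robust soluble protein, and we add human complement separately.

Could processing strip other antibodies and mimic depletion? It would need to cost about fourfold in titer, whereas handling usually costs under twofold. The albumin aliquot undergoes the same steps, so it would reveal that loss.

Could anti-fHbp remain? Excess antigen overnight makes that unlikely, and an ELISA will confirm removal.

So we proceed, combining flow-through with washes and keeping each pool's three treatments on one plate, with vaccine groups spread across runs. We count the initial 1:5 dilution and read titers at 50% survival relative to time zero. The positive antibody must kill, while adjuvant-only serum and heat-inactivated complement must not. With pools as replicates, we expect albumin to match unadsorbed serum within twofold. A consistent further drop of fourfold or more on fHbp shows dependence on anti-fHbp, alone or cooperating with other antibodies. Residual killing after confirmed depletion indicates other targets, and undetectable titers give a minimum fold drop.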